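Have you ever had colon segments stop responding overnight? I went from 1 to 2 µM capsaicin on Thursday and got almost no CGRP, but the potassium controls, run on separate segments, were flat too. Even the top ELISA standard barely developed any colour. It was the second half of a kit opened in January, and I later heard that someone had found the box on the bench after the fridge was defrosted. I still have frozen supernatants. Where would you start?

I'd start with the ELISA kit. The top standard never touches your tissue, so its failure means this plate tells you nothing about the colon. Warm storage may have spoiled the conjugate or standard, though an omitted reagent or bad substrate would look the same. Doubling the capsaicin wouldn't explain it.

1. Keep the supernatants frozen, ideally at minus 80, and hold off on new tissue.
2. Check Thursday's notes for a missed step, wrong dilution or incorrect buffer. Azide inhibits peroxidase, if that is your kit's enzyme.
3. Mix a little conjugate with fresh substrate. Little or no colour points to one of those two. Strong colour leaves the standard, antibodies or procedure.
4. Get a new kit either way, and run one or two strips with fresh standards, a blank and the quality control.
5. Once that works, thaw a few basal, potassium and capsaicin samples on ice and run them in duplicate. Aliquot the remainder at that first thaw.

If potassium gives a clear rise, assay the rest, and you have probably saved the experiment. If it stays flat against a good curve, include an old positive sample if you have one. Then check for peptide loss in storage, and try fresh segments with new, well-oxygenated buffer before returning to capsaicin.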